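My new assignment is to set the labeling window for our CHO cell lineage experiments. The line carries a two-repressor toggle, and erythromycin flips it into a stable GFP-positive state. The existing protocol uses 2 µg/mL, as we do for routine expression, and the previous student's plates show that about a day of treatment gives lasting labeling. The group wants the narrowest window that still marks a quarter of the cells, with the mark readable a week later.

My first thought was to trim hours off the treatment until labeling fails. That would only find the limit at 2 µg/mL, a concentration nobody chose for speed. A stronger dose might release the repressor earlier and more completely, letting the cells commit after a much shorter exposure. Concentration therefore has to be the second axis of my plate.

The rows will receive 2, 5, 10 and 20 µg/mL. The columns will be 15, 30 and 60 minutes, plus the 24 hours that already works. Mammalian circuits can be slow, so I will add 4 and 12 hours. I want the whole dose range from the outset, because a modest increase might show nothing. Cell counts and matched solvent wells will reveal any harm to growth.

After each exposure, I will rinse twice and culture without drug for several doublings. Cells carrying the circuit minus its feedback repressor will get identical pulses. They must go dark before I believe the label, since erythromycin retained in cells or slowly fading GFP could look like commitment.

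On the cytometer, untreated cells will define the cutoff. I need the percentage above it, as average brightness would undervalue cells that have switched but remain dim.

In each row I will find the first time that reaches 25%. I will add higher rows until the window stops shrinking or the cells suffer, and then add columns near the best time. The chosen condition must also hold through a week of our normal passaging.

I should promise no particular window yet. The support for large gains is sparse and comes from bacteria, and my rows may show that we are already on a plateau. Either way, the protocol will list exposure time, erythromycin concentration, percentage labeled and days since rinsing side by side, using a dose the lineage experiments can tolerate.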